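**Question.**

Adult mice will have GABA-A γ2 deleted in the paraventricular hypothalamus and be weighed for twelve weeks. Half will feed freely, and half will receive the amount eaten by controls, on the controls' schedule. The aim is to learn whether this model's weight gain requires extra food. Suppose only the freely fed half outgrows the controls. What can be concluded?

**Model answer.** A lasting perturbation with a late readout invites caution, since cells worn down over time can mimic cells that signal differently. Indeed, this deletion can kill the neurons by weeks eight to twelve, probably through excess excitation, leaving a lesion.

That misleads only when the conclusion concerns what the neurons are doing. This one concerns food. Both halves receive the same deletion, and the comparison shows whether the gain persists when intake is capped, whatever becomes of the cells.

The ordinary pair-feeding interpretation therefore stands. Compare the three weight curves and conclude that, over these twelve weeks, the excess gain requires eating more than the controls do or eating at different times, since both amount and schedule were matched.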